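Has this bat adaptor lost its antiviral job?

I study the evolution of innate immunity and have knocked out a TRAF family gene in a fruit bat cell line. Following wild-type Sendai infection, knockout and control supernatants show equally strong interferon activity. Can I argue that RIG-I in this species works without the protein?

Best answer: That would be premature, because wild-type Sendai can elicit normal interferon from cells missing a partial contributor. Repeat it alongside established Sendai strains deficient in antagonist C or V, matching dose and harvest. Also try unrelated triggers, including transfected in vitro-transcribed double-stranded RNA. For each, assess NF-κB through IL-6 and IκBα transcripts, and check IRF7 activation as well as IRF3, since branches can fail separately. Rescue any shortfall by restoring the gene. The precedent is just one adaptor in mouse fibroblasts, but until you check, your protein's role stays open.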